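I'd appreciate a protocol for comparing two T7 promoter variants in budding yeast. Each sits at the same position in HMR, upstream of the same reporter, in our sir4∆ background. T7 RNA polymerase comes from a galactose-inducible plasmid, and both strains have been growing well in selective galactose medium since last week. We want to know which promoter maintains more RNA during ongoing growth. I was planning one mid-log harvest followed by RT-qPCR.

Your single harvest will do the job. Long growth in galactose causes trouble when the aim is to measure how well silenced chromatin blocks T7 polymerase. The block is strong at first and leaks over time, so that measurement needs raffinose starters and early samples. Both of your promoters are in a sir4∆ background, where HMR is already unsilenced. There is no Sir barrier to leak, and continuous growth matches the question you are asking.

1. Start three independent cultures of each strain at 30°C in synthetic medium with 2% galactose, keeping selection for the plasmid. Grow matching strains with an empty vector alongside them.
2. Dilute everything to about OD600 0.15 and harvest near 0.7, so that growth phase is comparable.
3. Pellet two portions of each culture, one for RNA and one for protein. Freeze them immediately and keep them at −80°C.
4. Extract total RNA, treat it with DNase, and make cDNA with random primers. Oligo(dT) could miss T7 products that lack tails.
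5. Quantify the reporter and a stable reference transcript. Use a dilution series to check efficiency and working range, and include reactions without reverse transcriptase to reveal contaminating DNA.
6. Divide reporter by reference for each culture, then subtract the corresponding empty-vector value. Unsilenced HMR produces some RNA through the cell's own machinery, which should not be credited to either promoter.
7. Blot the protein samples for T7 polymerase. Similar levels let you attribute an RNA difference to the promoters.
8. Divide the mean corrected value for one variant by that for the other, and show the individual cultures with an uncertainty estimate.

Report this as relative steady-state RNA abundance in galactose-grown sir4∆ cells. If the difference is clear against the variation among cultures, choose the higher variant.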